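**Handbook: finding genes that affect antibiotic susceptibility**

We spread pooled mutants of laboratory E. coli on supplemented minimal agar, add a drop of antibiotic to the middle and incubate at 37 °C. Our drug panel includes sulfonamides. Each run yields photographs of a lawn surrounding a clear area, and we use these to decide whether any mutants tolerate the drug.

1. Score sulfonamide plates at seven days. Resistant cells can remain partly inhibited and appear days after the lawn, although 48 hours generally serves for other classes.
2. Record an empty sulfonamide zone at 48 hours as "inconclusive". Sharp edges and matching replicates cannot reveal colonies that are still too small to see.
3. Keep parent-only plates equally long, because spontaneous mutation and fading inhibition also produce colonies.
4. Photograph along the way. A week is a working endpoint for this species and medium, and the minimum wait is unknown.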